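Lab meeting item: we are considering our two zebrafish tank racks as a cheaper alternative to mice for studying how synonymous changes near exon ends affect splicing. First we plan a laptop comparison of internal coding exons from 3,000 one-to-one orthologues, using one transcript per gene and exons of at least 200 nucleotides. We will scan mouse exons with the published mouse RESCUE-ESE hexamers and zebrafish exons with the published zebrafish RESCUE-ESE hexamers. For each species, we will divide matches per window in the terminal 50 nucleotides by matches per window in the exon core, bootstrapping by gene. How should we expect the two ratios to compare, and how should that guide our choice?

My first expectation is that both ratios will be modestly above one, since vertebrates share SR proteins and enhancers tend to act near splice sites. Similar ratios would then favour zebrafish. Orthologues and one transcript per gene limit sampling differences, bootstrapping by gene handles clustered exons, and the length cutoff leaves at least 100 nucleotides of core. Dividing by the core also largely cancels the effect of list size.

That reasoning still assumes that the two hexamer lists measure the same thing. RESCUE-ESE selects words enriched in exons relative to introns, and in exons with weak rather than strong splice sites, so each list inherits its genome's composition. Zebrafish introns are markedly AT-rich, which could let relatively GC-rich coding words qualify more easily, whereas the mammalian lists are rich in A and purines. If exon ends are more A-rich and cores more GC-rich, the mouse list would rise towards the ends while the zebrafish list could stay flat or even fall. I could get a mouse ratio above one and a zebrafish ratio below one with identical splicing mechanisms. I am guessing at the size of that compositional effect, but nothing in the design excludes it, because species and list change together. Bootstrapping would merely put narrow intervals around the bias.

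Agreement would not settle the matter either. Motif density also reflects amino acid usage, and exons of 200 nucleotides or more are unusually long, so neither ratio directly measures how often a synonymous change disrupts splicing.

I therefore expect modest enrichment in mouse, but cannot count on a matching ratio, or even the same direction, in zebrafish. Choosing the animal from these two numbers risks choosing on a property of the lists. I would scan both species with both lists, comparing each result with synonymous codon shuffles that preserve the protein. A difference that follows the list should not count against zebrafish, while excess end enrichment in both species would justify a zebrafish splicing pilot.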